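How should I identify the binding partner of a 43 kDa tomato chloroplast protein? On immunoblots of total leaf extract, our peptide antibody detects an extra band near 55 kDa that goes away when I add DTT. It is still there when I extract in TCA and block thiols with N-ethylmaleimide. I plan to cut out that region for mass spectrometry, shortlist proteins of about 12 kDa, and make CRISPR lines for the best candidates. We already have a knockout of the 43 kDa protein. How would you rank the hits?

Establish that the band contains your protein before collecting any hits. The Rubisco large subunit (RbcL) runs at 50–55 kDa, and its nonspecific signal on leaf blots can rise when reductant is left out. Disappearance with DTT therefore fits background as well as a complex. Surviving thiol trapping does not identify the band, and a slice from that region will yield plenty of Rubisco and many other proteins whether or not your complex exists.

I would work in this order.

1. Prepare wild-type and knockout leaves with your TCA and alkylation protocol. Split each extract into reduced and unreduced aliquots, and run all four on one gel at equal loading.
2. Stain the membrane for total protein, probe it and overlay the images. Provisionally count a band with the position and shape of RbcL as background.
3. Examine the unreduced knockout lane, which matters most. If the band persists there, it is off-target and gives you no basis for a partner search. A clean reduced knockout lane cannot answer this question.
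4. Check whether the wild-type monomer weakens without DTT. A strong new band with no monomer loss favors background, although transfer and detection can differ between forms.
5. Inspect the uncropped blot at high sensitivity for bands absent from the knockout. If you suspect a real complex beneath RbcL, deplete Rubisco and repeat the comparison.
6. Only when a band depends on your protein, immunoprecipitate from both genotypes, run the eluates unreduced and submit matching slices. Confirm peptides from your target, then rank partners by reproducible enrichment over the knockout.

The RbcL effect has been described for few antibodies and its mechanism is unknown, so test it with yours. If the band proves to be background, report it as probable nonspecific detection of RbcL. That would not rule out other disulfides in your protein.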